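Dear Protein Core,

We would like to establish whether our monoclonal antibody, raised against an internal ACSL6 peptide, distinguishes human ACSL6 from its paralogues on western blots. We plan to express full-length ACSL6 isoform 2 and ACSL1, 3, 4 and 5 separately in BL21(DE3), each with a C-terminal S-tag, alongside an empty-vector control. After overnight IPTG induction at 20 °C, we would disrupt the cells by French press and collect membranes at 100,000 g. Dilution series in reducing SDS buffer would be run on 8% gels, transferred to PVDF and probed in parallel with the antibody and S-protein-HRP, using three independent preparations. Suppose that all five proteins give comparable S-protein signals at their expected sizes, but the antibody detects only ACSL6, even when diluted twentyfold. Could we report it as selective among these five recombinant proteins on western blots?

An antibody band reflects how much accessible epitope is on the membrane, so an empty paralogue lane could mean either a lack of recognition or a lack of protein. Poor expression, loss during membrane collection and uneven transfer could each imitate selectivity. Here, however, S-protein detects comparable amounts of all five proteins after transfer. Because the tag is C-terminal and the bands have the expected sizes, truncated products missing the corresponding internal region are an unlikely explanation.

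The positive band could in principle come from something other than ACSL6. E. coli has its own acyl-CoA synthetase, FadD, along with many other membrane-associated proteins, but these would also appear in the empty-vector and paralogue lanes. Recognition of the S-tag would likewise give bands for all five constructs. A signal confined to the ACSL6 preparation, at its expected size, fits neither alternative.

Saturated tag signals might conceal unequal loading, leaving the paralogues below the antibody's detection limit. The dilution series would reveal such saturation, and detecting ACSL6 after twentyfold dilution provides a useful margin. If that dilution refers to the sample, any paralogue response is roughly twentyfold weaker or less detectable still. Differences in folding matter little after reduction and SDS treatment, particularly for an antibody raised against a peptide.

ACSL6 has splice variants that differ internally, so an isoform might lack the epitope, but the stated result shows that isoform 2 contains it. Bacterial proteins also lack most human modifications, and human tissues contain other possible cross-reactants. These points would matter for claims about all isoforms or tissue lysates, but the proposed statement covers only the five recombinant proteins.

No remaining risk calls for a change, and the work should go ahead as planned. Given the stated outcome, the antibody can be reported with high confidence as selective for ACSL6 isoform 2 among these five recombinant proteins on western blots, over the range of loadings tested.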